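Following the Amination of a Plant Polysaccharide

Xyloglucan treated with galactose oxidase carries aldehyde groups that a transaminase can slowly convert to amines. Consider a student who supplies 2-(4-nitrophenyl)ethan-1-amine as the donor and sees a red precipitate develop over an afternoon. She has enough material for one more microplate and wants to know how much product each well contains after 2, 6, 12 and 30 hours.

Incubate the plate inverted, shaking it so that the liquid washes against a tight seal of clear adhesive film. Precipitate that would otherwise cloud the well, allowing only rough estimates, builds into a transparent coating whose absorbance tracks product up to 1.0 mM.

For the baseline and every later measurement, set the plate film side up and read through the seal at 440 nm, then resume inverted shaking. One film must serve for the entire run. Resuspending the solid does not make it quantifiable, and resealing discards the coating, so subsequent values come out too low.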